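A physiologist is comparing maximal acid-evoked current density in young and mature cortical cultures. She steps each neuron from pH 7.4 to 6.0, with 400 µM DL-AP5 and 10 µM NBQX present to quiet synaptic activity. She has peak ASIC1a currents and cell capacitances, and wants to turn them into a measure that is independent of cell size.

Most people would divide peak current by capacitance, and that is correct here. Capacitance scales with membrane area, while activation follows I/Imax = 1/[1 + 10^(n(pH − pH50))], where pH50 gives half-activation.

Near pH 7.0, activation is partial, so potentiation by the racemate's L-AP5 inflates currents and pure D-AP5 is needed. Her steps reach pH 6.0, however. With an illustrative n = 3, a pH50 of either 6.7 or 6.8 gives over 99% activation. The peak is already saturated, so dividing it by capacitance gives maximal current density without correction.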